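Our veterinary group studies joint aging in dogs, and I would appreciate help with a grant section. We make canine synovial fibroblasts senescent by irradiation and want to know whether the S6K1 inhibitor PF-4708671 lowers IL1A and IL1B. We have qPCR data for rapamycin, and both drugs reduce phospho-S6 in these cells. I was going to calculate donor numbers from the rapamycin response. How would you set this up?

I would fund a pilot with PF-4708671 first and budget for a much smaller response than rapamycin gives. In human RAS-induced senescence, the S6K inhibitor LY2584702 suppresses phospho-S6 yet barely reduces these transcripts, while depleting either kinase does roughly the reverse. Your species, trigger and compound differ, so that pattern may not carry over, but matching blots cannot justify matching effects.

Split each donor's irradiated cells between vehicle and inhibitor. Estimate the reduction r and the standard deviation s of the paired ΔCt differences. Until then, use r = 0.2 as an explicit assumption and acknowledge that nothing may be detectable.

Calculate δ = −log2(1 − r) and request about 9.5(s/δ)² + 3 donors for 80% power at two-sided α = 0.025 per transcript. With s = 0.55, that is roughly 31, compared with six for a halving. If donors are scarce, propose ruling out a large effect by confidence interval.

Include mTOR inhibition and S6K1/2 knockdown as comparators, and monitor phospho-S6, phospho-4EBP1 and arrest. A weak drug response would leave S6K's role open.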